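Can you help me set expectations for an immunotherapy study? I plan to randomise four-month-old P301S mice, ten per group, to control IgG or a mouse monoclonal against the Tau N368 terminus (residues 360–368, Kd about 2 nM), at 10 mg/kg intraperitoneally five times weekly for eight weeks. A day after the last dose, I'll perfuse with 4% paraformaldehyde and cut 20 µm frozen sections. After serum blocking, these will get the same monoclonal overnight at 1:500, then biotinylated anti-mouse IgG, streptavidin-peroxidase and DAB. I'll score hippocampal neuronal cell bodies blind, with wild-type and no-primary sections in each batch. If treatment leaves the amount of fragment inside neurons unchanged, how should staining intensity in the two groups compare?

Because the treatment and staining antibodies are identical, it is natural to wonder whether injected antibody could occupy the N368 terminus and make the fragment look cleared. For that to happen, it would have to cover much of the fragment inside neurons and also escape detection.

Only roughly 0.1% of the circulating IgG concentration is reached in brain, and little of that enters the neuronal cytosol. More decisively, your secondary recognises mouse IgG whether it arrived by injection or was applied to the section. A fragment already carrying the therapeutic antibody will therefore still generate DAB signal, and unoccupied sites will be filled overnight. Each terminus binds just one antibody, so prior occupancy does not double the signal either. Background from residual IgG should be broadly shared, since both groups receive the same dose, and your no-primary sections will show its extent.

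With the intraneuronal fragment unchanged, hippocampal cell bodies should stain with about the same intensity in treated and control mice, both clearly above wild type.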